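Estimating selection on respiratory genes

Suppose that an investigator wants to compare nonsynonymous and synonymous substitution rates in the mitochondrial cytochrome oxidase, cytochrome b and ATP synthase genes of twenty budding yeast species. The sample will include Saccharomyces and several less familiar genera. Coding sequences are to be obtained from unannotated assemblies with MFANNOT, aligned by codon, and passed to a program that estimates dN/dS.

The estimates depend on correct gene boundaries and a correct genetic code, and one MFANNOT setting may not deliver both. Under table 3, the obvious choice for yeasts, the program can call AUA starts and misplace many 5′ ends. An early start brings noncoding DNA into the alignment, and a late one discards real codons.

Begin by annotating the assemblies under both table 3 and table 4. Include the curated Saccharomyces cerevisiae reference as a control. Before any trimming or editing, compare the starts of the core genes with those of curated homologs, recording displacements of every size on either side. The telling pattern is an AUA start in the first run that is replaced by the conserved AUG in the second. Where it occurs, the remedy to try first is to extract coding sequences using the table 4 start and end coordinates.

Next, translate those sequences as a separate operation, using each organism's code. For Saccharomyces this is table 3. Table 4 would substitute leucine for threonine at CUN and isoleucine for methionine at AUA. If carried into the selection analysis, it would also misclassify some changes as synonymous or nonsynonymous.

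For the less familiar genera, Codetta offers one way to infer the code. Choose table 3 when CUN encodes threonine, and table 4 otherwise. A species may show the CUN reassignment without support for the AUA one, making table 3 an approximation. Species that use table 4 require no separate translation.

Then inspect the models. Truncations, and large extensions caused by misannotated introns or readthroughs, can persist under table 4 and must be corrected manually.

A species whose code is table 3 and whose original starts match the homologs can keep its original annotation. For those in which table 4 restores the conserved starts, build the codon alignments from the checked table 4 coordinates and interpret them with the species' own code.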